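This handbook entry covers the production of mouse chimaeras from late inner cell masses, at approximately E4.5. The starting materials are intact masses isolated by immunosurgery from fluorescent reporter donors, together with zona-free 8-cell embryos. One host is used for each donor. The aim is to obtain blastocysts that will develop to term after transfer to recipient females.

1. Identify the primitive endoderm with a specific live reporter, such as Pdgfra-H2B-GFP, because ubiquitous labels mark both faces.
2. In M2 with 300 µg/ml phytohaemagglutinin, attach the endoderm face to the blastomeres, with the epiblast outward. Chance pairing can leave endoderm outside, where it persists in place of trophectoderm.
3. Rinse, move to KSOM and confirm the orientation, because loose donors may roll.
4. Reject blastocysts with endoderm signal on their outer surface. They can cavitate and implant, but should not be expected to reach term.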